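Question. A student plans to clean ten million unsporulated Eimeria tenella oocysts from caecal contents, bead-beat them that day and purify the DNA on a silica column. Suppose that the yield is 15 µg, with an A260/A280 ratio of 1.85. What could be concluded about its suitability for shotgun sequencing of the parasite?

Model answer. The yield describes everything retained by a procedure. Such a quantity exaggerates the intended component whenever something else is retained alongside it. In salty detergent extractions of plasma, for instance, a watery layer stays under the detergent after decanting and is mistaken for extra extract.

Here the extra material is probably host and bacterial DNA, which absorbance cannot distinguish from parasite DNA. At 0.12 µg per million, these oocysts hold about 1.2 µg, at most 8% of the yield. Approving the sample would waste most of the run.

Fresh oocysts can yield almost no parasite reads, so the student should first age them for about five weeks in 2% potassium dichromate at 21°C with agitation. Limited evidence suggests roughly fortyfold better nuclear coverage, probably through decay of contaminating DNA. Stopping when sporulation ends forfeits most of the benefit, while waiting leaves organelles at only about 6% of parasite DNA. The eventual yield should be checked against 0.5 µg per million sporulated oocysts.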